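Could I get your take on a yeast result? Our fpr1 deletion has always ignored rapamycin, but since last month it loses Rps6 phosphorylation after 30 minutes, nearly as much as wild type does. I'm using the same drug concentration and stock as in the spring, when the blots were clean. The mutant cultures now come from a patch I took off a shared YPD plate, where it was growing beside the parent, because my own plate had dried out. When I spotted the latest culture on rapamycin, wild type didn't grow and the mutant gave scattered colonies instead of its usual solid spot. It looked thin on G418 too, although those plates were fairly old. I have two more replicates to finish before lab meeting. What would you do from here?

Your mutant culture is most likely mixed with the parent from that shared plate. A mostly wild-type population would lose Rps6 phosphorylation, give scattered colonies on rapamycin and grow thinly on G418. Old G418 plates would tend to let more cells grow, and the drug clearly still works on wild type.

I'd hold the two replicates until you have a clean strain:

1. Streak the mutant from the freezer stock today. If there isn't one, streak the patch for singles on fresh G418 at 200 µg/mL, or request the strain again. Avoid recovering it from rapamycin, which can select spontaneous resistant mutants.

2. Check three or four colonies by PCR for a deletion junction and absence of the FPR1 coding sequence, with the parent as a control. Include the suspect culture, where getting both products would confirm a mixture.

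3. Spot the same colonies on rapamycin and G418 while starting overnight cultures, then freeze a verified isolate and run your replicates with it.

You should be blotting again in about a week. Set aside all mutant data from the patch and repeat those runs too. If time runs out, show the spring blots and explain that you are rechecking the strain. Should the freezer stock also prove mixed, purify it on G418 and verify it the same way.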